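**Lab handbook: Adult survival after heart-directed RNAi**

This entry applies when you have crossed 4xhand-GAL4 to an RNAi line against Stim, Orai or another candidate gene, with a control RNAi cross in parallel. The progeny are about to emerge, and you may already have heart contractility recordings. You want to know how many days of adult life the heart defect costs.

Remove the wings from all genotypes before comparing survival. Stim or Orai knockdown with this driver damages wings, probably because hand is also expressed in the wing hearts. Affected flies may become trapped, a risk that normal-winged controls do not share. Leaving wings on can exaggerate the deficit roughly 2.5-fold.

1. Collect adults on their day of eclosion and count age from then, because knockdown can delay emergence.
2. Separate the sexes and record wing damage by genotype. Keep damaged flies, since excluding them could favor weak knockdown.
3. **That same day, clip both wings from every fly in the main comparison, including controls and normal-looking flies.** Cut near the hinge with spring scissors under brief CO₂, sparing the thorax, legs and halteres. Match handling so that every genotype bears the same stress.
4. After recovery, house up to ten per vial at 25 °C. Every three days, supply fresh food and score deaths, noting stuck flies as a sign of trapping.
5. Run at least three independent cohorts of about 30 per genotype to capture variation, and more if pilots vary widely.
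6. For each cohort, subtract the wingless knockdown Kaplan–Meier median from the wingless control median. Report this deficit.
7. Keep winged groups alongside. Their deficit minus the wingless deficit estimates the wing contribution for your gene.
8. Repeat with tinC-GAL4, which spares the wings and should roughly match the wingless result.
9. Compare survival with contractility. Earlier death with a milder heart defect suggests a noncardiac cause.

The evidence is limited to males and two related genes, so never use 2.5 as a correction factor. Wing heart failure and trapping remain unproven, and clipping does not exclude effects in other tissues. It is probably unnecessary when wings are normal and unsuitable when flight or courtship matters.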